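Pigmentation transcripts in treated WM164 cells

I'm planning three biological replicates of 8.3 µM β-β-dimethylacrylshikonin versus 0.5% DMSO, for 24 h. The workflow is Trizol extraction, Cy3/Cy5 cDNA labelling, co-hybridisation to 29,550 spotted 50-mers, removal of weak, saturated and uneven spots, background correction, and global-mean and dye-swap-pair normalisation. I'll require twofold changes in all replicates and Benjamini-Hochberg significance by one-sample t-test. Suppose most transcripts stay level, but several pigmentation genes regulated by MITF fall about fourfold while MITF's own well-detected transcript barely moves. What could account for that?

My first question is whether the array could manufacture this pattern. Gene-specific dye bias can give reproducible false ratios, but it follows the dye, so the swapped pairs should largely cancel it. Global-mean normalisation misleads when much of the transcriptome moves in one direction, yet here most transcripts stay level, and a scaling error would move MITF along with its targets. Melanin carried through Trizol can inhibit reverse transcription, but that would weaken labelling broadly. I can't see any of these producing a repeated fourfold drop confined to genes that share a regulator.

Next I wonder whether MITF's flat signal hides a change. It is well detected and saturated spots are removed, so neither a floor nor a ceiling is likely. A 50-mer in a shared exon would pool isoforms, but MITF-M usually dominates in melanoma cells expressing pigmentation genes, so a large fall should still show. A single 24 h sample could miss an earlier dip from which the targets have not yet recovered, although nothing requires that explanation.

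That is because the targets respond to active MITF protein in the nucleus, which can change without its mRNA changing. Phosphorylation and proteasomal degradation, reduced translation under stress, nuclear exclusion, or loss of a partner such as p300/CBP or SOX10 could each lower its output. A redox-active, thiol-reactive naphthoquinone could plausibly trigger several of these.

I would read the result as real downregulation of the pigmentation genes, most likely through reduced MITF protein abundance or activity, though the array cannot identify the mechanism. I would confirm the targets and MITF-M by RT-qPCR over a short time course and blot for MITF in total and nuclear extracts. Less protein with steady mRNA would point to translation or turnover, while unchanged nuclear protein would send me to promoter occupancy and cofactors.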